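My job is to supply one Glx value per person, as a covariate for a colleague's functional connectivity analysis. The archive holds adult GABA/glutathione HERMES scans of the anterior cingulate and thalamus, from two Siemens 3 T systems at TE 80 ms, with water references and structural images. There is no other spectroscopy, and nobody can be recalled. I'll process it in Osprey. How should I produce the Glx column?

The same raw data offer me two routes to one quantity, and I'm tempted to choose by which looks less processed. But a fuller signal also keeps more of whatever overlaps the target, so it needn't give the steadier estimate. And a noisy covariate adjusts for only part of what it claims to.

My tempting route is the sum spectrum, with every transient, creatine and no subtraction. Yet the GABA difference spectrum uses every transient too. In adults, sum Glx can have the higher between-subject coefficient of variation and can depend on linewidth, perhaps because subtraction clears away competing signals. My colleague could believe she had controlled for Glx when she had partly controlled for shim quality.

Neither route reliably orders people as short-TE PRESS would, and no scaling factor or tissue correction can be trusted to fix that. I'll label the column exploratory, especially for the thalamus. I'll prespecify difference-spectrum Glx and supply the sum separately for a sensitivity analysis, never pooling them. Lower variability won't prove accuracy, and other labs' findings are mixed. So before seeing any connectivity results, I'll check each measure's coefficient of variation and linewidth correlation by region and scanner, inspect frequency drift, and ask her to adjust for linewidth and scanner.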